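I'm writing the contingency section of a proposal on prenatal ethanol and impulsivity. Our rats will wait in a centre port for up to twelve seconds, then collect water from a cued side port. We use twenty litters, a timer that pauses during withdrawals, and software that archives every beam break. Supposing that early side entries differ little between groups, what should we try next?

Before adding animals, consider that your endpoint sits one step beyond the behaviour of interest. Real positives that never take that step get filed as negatives.

Immunologists lose useful T cells this way when they screen for multiplication against a tumour. Some cells kill it without measurably dividing, perhaps because division needs additional stimulation.

Your rats may similarly launch a response without finishing it. Similar entry counts would show only that completed responses didn't detectably differ, and calling that intact impulse control could bury a real deficit.

Go to the archived centre-port times and extract every pre-cue withdrawal followed by a quick return without a side visit. These incomplete responses outnumber completed ones severalfold, and can uncover an exposure effect, particularly at long holds. Remove flicker and lengthy disengagement blind to group, divide by trial number, and analyse holds above four seconds separately. In fact, I'd move this out of the contingency section, and declare both kinds of response as main outcomes now.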